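A serum-free interval lets immunologists deliver drugs that serum proteins would soak up. In mouse B cells it also removes glucocorticoids, hormones that help the cells switch to making IgE antibody. IgE switching falls even though every deliberate stimulus is present.

Maternal separation with early weaning is meant to model stress. Mouse pups weaned onto recovery gel become underweight with high stress hormone, whereas those on moist chow remain near normal, possibly because the gel is nutritionally incomplete. In each case, the result depends on provisions that nobody meant to study.

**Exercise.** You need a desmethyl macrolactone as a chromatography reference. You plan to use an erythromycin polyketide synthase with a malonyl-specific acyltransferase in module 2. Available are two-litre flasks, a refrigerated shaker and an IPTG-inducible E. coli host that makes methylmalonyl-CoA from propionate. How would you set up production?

**Solution.** List everything the product requires, then ask what the obvious feed omits. Propionate, like the stimuli or the gel, covers only part of the need. The swapped module depends on the host's small malonyl-CoA pool and can take methylmalonyl-CoA instead. You could harvest mainly methyl compound and think the construct useless.

Simple add-back fails here, because E. coli makes little use of external malonate. First install matC for import and matB for conversion to malonyl-CoA. Grow to an OD600 of 0.6, cool to 18 °C, and add 0.1 mM IPTG with 20 mM each of propionate and neutralized malonate. Harvest after six days. This can improve the desmethyl:methyl ratio over a hundredfold, but budget for only about a milligram per litre, and assess the construct in a supplemented pilot before scaling up.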